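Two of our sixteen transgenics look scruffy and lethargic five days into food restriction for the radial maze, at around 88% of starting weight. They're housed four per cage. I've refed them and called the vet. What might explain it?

Healthy mice usually tolerate 88% well, so I'd suspect these two are missing meals or handle fasting poorly.

- Cagemates may be taking their share. Look for a sudden drop in daily weights, and feed separately.
- The transgene may reduce fasting tolerance. Compare glucose with restricted controls, and split the ration into two meals.
- They may be cold or dehydrated. Check the water supply, and provide gentle warmth and moist chow.
- Restriction may have exposed an illness, so have the vet check teeth, wounds and abdomens.

Recovery within a day favors an energy shortage, while continued lethargy calls for bloodwork. Check the other fourteen today. Once cleared, restart gradually toward 90% over seven to ten days. If it recurs, use an unbaited task such as the Barnes maze.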